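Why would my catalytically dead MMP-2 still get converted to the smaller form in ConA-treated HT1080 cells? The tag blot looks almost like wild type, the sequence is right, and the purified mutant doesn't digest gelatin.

Most likely the cells' own proteases are processing it, and your mutant is fine. ConA increases surface MT1-MMP activity, which cuts TIMP-2-bound proMMP-2 (72 kDa) to an intermediate of about 64 kDa. That step needs no MMP-2 activity. The second cut, to about 62 kDa, is normally autocatalytic but can occur between molecules, and HT1080 cells make plenty of wild-type MMP-2 to do it.

Your smaller band could therefore be fully processed mutant or a stalled intermediate, since the two are easily confused. Run mutant and wild type side by side on a long 8% gel, with APMA-activated wild type marking the mature form. Include ConA with 10 to 25 µM GM6001, which should block conversion. If it doesn't, suspect a serine protease such as plasmin, wash out the serum and try aprotinin.

If the mutant runs slightly higher than mature wild type, it is the intermediate, as expected. If they comigrate, repeat after knocking out endogenous MMP-2, or use siRNA against its 3' UTR if your construct lacks that region. The mutant should then accumulate as the intermediate, while MT1-MMP knockdown should leave it as the proform. Work serum-free, because serum supplies bovine MMP-2.

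For a cell-free fallback, incubate both purified proteins with 1 mM APMA for one to two hours at 37°C. Only wild type should convert.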